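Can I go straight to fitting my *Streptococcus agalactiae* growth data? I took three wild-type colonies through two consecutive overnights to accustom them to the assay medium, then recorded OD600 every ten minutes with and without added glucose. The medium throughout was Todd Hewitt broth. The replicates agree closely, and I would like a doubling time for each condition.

Rejecting these curves because of the repeated overnights would waste usable data. Preculture becomes a concern in chemically defined medium, where one to three passages can enrich mutants of the fatty acid synthesis repressor FabT. Your cells stayed in Todd Hewitt, where that selection has not been seen, so go ahead with the ordinary analysis. Subtract the blank, plot the natural log of OD against time, and fit the straight portion for each culture. Divide ln 2 by each slope, then report the mean doubling time and spread for each condition.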